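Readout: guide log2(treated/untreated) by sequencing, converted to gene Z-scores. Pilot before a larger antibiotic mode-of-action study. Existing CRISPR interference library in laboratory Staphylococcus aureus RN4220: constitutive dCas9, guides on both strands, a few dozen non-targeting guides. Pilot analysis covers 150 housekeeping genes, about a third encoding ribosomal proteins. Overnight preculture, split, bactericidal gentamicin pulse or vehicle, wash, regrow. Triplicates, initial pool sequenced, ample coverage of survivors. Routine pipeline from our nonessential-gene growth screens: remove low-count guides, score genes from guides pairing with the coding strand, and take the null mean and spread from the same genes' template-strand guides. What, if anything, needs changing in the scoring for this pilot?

For this scoring to work, the coding-strand guides have to be present when the drug arrives, and the template-strand guides have to do nothing. The orientation is right, since guides pairing with the coding strand block elongation strongly. Survivor coverage takes care of the killing bottleneck, and the vehicle arm accounts for ordinary growth costs, to the extent that both arms regrow similarly.

But the pipeline comes from nonessential genes, and here a third encode ribosomal proteins, with many of the others probably essential too. With constitutive dCas9, knockdown has been running since the library was made. A strain growing at half speed falls about thirtyfold behind in ten generations, so I'd expect many strong guides to be scarce before the split. The count filter then removes them, leaving some genes unscored and others represented by their duds.

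So what about the template-strand guides? We treat them as inactive, but that orientation can still repress weakly. For a dispensable gene, that rarely shows. For a ribosomal protein, a modest shortfall can slow translation and growth while leaving the strain in the pool. And gentamicin killing depends on active translation and on membrane potential for uptake, so a small growth cost could buy a large survival advantage. The vehicle arm won't cancel that, because it only appears with the drug.

That means the supposed null could hold much of the real signal. Its mean would shift toward protection and its spread would widen, shrinking true hits and making inert guides look sensitizing. Triplicates would simply reproduce the bias.

Could the non-targeting guides serve instead? With about 36, the mean is known to a sixth of a standard deviation and the spread to roughly 12%, which is adequate for ranking genes in a pilot. The initial pool and vehicle counts will also show which guides remain usable, so none of this needs new cultures.

I'd change the scoring, then. Take the null mean and spread from the non-targeting guides, and score each gene's two orientations separately against it, accounting for guide number and treating template-strand guides as possible partial knockdowns. Wherever too few guides pass the filter, report that orientation as unmeasured, so that early dropout isn't read as no effect on gentamicin survival.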